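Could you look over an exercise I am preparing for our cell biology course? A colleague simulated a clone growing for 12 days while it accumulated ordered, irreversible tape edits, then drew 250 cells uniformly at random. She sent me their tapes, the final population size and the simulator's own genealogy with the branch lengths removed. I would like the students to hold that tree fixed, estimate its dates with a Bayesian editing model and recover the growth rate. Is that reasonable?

A hasty verdict would wrongly reject your exercise for inflating growth. That danger arises when a clustering tree, such as UPGMA, is frozen and re-dated, probably because misplaced cells force divisions too early. Your genealogy comes from the simulator itself, so no cell is misplaced.

Go ahead. Fix the topology, set the origin to 12 days, and estimate node times under the editing model with a birth-death-sampling prior. Since sampling was uniform, set its fraction to 250/N, where N is the final population. Report r = birth rate − death rate with its interval, and compare exp(12r) with N.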